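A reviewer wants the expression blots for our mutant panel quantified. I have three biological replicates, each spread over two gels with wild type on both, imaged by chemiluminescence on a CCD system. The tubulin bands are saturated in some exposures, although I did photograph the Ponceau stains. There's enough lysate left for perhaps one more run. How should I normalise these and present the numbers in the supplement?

Normalise to total protein from the Ponceau photographs, then to wild type on the same gel. This is widely accepted and avoids the saturated tubulin, which can't be quantified. You probably don't need another run.

Use the raw CCD files, choosing an exposure for each blot with no saturated pixels in your protein's bands. Measure the bands with local background subtraction in Fiji or the imager software. For Ponceau, use the green channel and measure the same broad molecular weight range in every lane. Divide each band by its lane's Ponceau signal, then by that gel's wild-type ratio.

If the photographs are unevenly lit or faint, use tubulin instead, provided every blot has an unsaturated exposure. Failing both, spend the remaining lysate on a run with a properly imaged total protein stain and a twofold wild-type dilution series to check linearity.

In the supplement, plot all three replicate values for each mutant with the mean and SD, and mark wild type as a line at 1. Include the values and uncropped blots with their Ponceau images, and state the normalisation in the legend. If statistics are requested, test log ratios against zero with correction for multiple comparisons, since normalised wild type has no variance. With three replicates, describe similar levels as comparable and avoid interpreting small differences.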